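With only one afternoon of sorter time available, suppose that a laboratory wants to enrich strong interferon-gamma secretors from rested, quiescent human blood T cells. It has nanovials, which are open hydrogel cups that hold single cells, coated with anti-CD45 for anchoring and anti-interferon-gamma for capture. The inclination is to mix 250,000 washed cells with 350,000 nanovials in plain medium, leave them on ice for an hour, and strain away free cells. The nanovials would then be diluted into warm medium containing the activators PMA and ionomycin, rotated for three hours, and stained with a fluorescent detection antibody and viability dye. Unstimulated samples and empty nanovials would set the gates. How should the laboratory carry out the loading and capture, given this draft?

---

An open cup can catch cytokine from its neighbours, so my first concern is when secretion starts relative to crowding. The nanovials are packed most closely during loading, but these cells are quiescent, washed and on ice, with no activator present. Chilling slows secretion, but I would not rely on it alone if the cells were already producing heavily, since even a trickle could be shared in such a small volume. What protects this experiment is that resting T cells make almost no interferon-gamma. Output needs activation and new synthesis, and the activators arrive only after straining and dilution. There should be essentially nothing to intercept during loading.

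The same requirement explains the long incubation. Cytokine takes a couple of hours to build up after PMA and ionomycin, so a much shorter capture would miss responders. Some will escape the cups, but it will be diluted and spread by rotation, while each producer sits beside its own capture surface. Empty nanovials in the stimulated tube will show that shared background.

I am fairly confident that the laboratory can follow its draft. It should load on ice in plain medium for an hour, strain, dilute into warm activating medium, rotate for three hours, and then stain and sort the brightest viable events using the planned gates.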